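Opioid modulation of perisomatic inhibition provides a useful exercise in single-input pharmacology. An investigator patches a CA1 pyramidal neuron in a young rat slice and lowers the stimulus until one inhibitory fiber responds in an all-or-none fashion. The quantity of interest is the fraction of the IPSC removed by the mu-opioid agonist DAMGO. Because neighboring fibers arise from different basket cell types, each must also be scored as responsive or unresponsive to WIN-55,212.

Score the fiber with a deliberately submaximal exposure. Prolonged WIN treatment persists and would contaminate the DAMGO measurement, whereas a brief pulse can reverse without an antagonist. Superfuse submerged 300 µm slices at 10-12 ml/min and 32 °C, and limit 1 µM WIN to 2 minutes. Responsive IPSCs shrink by somewhat more than a third on average and should recover after approximately 5 minutes of ordinary washing. Introduce DAMGO only when baseline amplitude is stably restored. This reversibility is not widely replicated, so check it in every recording.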